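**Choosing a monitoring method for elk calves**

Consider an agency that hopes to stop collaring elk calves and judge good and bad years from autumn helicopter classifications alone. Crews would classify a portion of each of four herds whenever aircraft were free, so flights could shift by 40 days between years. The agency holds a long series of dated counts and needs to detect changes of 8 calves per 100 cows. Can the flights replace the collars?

The agency must first find out how much of a change the flight schedule could imitate. Calf mortality does not guarantee that late counts read low. In Newfoundland caribou during population growth, they read higher by an average of some 10 calves per 100 cows a month, perhaps because mothers return to visible groups after other cows. Elk may or may not show anything similar, so their own records must decide.

Regress the historical elk ratios on day of year, herd and a linear year trend, with separate fits for periods of increase and decrease. Multiply each 95% confidence limit of the daily slope by 40. Do this even for a nonsignificant slope, since a limit of just 0.2 calves per 100 cows per day would account for the entire change of interest. Then allow for sampling error in the two counts being compared.

If timing and sampling together could produce a difference of 8, flexibly scheduled flights cannot do the job. In that event, the agency should fix its flight dates and retain the collars until the counts are precise enough.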